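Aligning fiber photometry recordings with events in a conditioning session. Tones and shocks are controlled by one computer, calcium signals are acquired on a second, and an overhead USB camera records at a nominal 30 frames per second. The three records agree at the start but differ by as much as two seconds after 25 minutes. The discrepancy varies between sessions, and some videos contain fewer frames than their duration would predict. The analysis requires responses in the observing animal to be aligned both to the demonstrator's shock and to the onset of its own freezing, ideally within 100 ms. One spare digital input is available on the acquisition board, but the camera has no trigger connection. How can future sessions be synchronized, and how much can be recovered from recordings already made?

Make the photometry board your master clock. Send a TTL from the conditioning computer to the spare input and to an infrared LED that the camera can see but the mice cannot. Pulse at each tone and shock, using different widths, and add irregular sync pulses every 5 to 15 seconds. Make pulses at least 100 ms long, save frame timestamps and interpolate between flashes.

Existing shock alignment is probably recoverable, because clock drift is nearly linear. Fit each session using shared start and end markers or shock artifacts, never the calcium response itself.

Dropped frames cause jumps, so align video piecewise using frame timestamps, if saved, and the demonstrator's shock reactions. Check against withheld shocks. Where errors exceed 100 ms, use coarser bins or exclude those freezing onsets.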